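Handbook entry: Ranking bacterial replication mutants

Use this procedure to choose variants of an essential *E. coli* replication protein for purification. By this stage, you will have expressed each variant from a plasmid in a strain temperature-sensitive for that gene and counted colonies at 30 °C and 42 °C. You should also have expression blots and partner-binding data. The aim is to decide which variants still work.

1. Retest the same plasmids with the chromosomal product depleted or deleted. Heat-inactivated protein can linger and outcompete weak binders for the partner, understating their function despite equal expression.
2. Include variants that grew well. If the protein self-assembles, resident subunits can mask defects.
3. Verify removal with a blot distinguishing the two products, because leftovers could still interfere.
4. Compare both hosts at 42 °C, so temperature cannot explain differences. Selective recovery of weak binders suggests competition.
5. Rank variants by growth after removal. Findings differ among labs, so check each protein.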